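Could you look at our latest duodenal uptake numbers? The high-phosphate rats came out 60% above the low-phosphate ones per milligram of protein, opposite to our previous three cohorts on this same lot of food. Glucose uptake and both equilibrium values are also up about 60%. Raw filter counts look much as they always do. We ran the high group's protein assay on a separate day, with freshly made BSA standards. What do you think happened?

The high group's protein was almost certainly underestimated. Phosphate uptake, glucose uptake and both equilibrium values share that denominator, and all rose by the same factor while the raw counts stayed normal. A real change in phosphate transport would not move them together.

My first suspect is the fresh BSA. Standards about 1.6 times stronger than labelled would make your samples read at roughly 63% of their true concentration, giving exactly this inflation. Next I would look for a wrong dilution factor or standard concentration in the spreadsheet, then a difference in blank, buffer or reagent between the two days.

Overlay the raw absorbances of the two standard curves first. A new curve about 60% steeper points to the BSA, whereas matching curves point to the sample dilution or calculation. You can also check the stock directly, since 1 mg/mL BSA reads about 0.67 at 280 nm in a 1 cm path. Then reassay both groups on one plate, at two dilutions in matched buffer, with the old, new and preferably a commercial standard. Frozen leftovers are fine for this, and you can recalculate without repeating the uptakes.

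If no vesicles remain, divide each preparation's initial phosphate uptake by its own equilibrium value, which cancels protein entirely. The phosphate to glucose ratio is a useful cross-check. Report these as ratios rather than applying an assumed correction to the protein values.

Be aware that removing a factor of 1.6 leaves the two groups about equal, so it explains the reversal but does not restore your earlier difference. Compare the ratios with those from the previous three cohorts to see which group has shifted. If the diet effect is still missing, check plasma or urine phosphate, feeding records, time since the last meal and the segment collected before repeating the cohort. In future, assay all groups together and include an aliquot of one reference preparation on every plate.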